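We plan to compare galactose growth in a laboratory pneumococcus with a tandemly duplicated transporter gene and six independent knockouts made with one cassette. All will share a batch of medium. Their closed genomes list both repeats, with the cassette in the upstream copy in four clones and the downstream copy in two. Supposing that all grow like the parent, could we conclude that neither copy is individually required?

Variation in the medium would be the usual concern, but a single batch removes it. What catches my eye is one cassette serving two identical targets. Recovery in such experiments can be so uneven, for unknown reasons, that every clone has lost the same copy. An unchanged phenotype then passes for redundancy while the copy that matters remains intact.

That mistake requires one class of mutant to be absent. Your genomes show both classes, each obtained independently more than once, with the duplication retained. Whatever the underlying recovery ratio, each copy gets its test.

So yes, parental growth would show that either copy can be lost singly, under these conditions and at your assay's resolution. Whether the cells can do without both is a separate question. Run the growth curves as planned, and compare each class directly with the parent.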